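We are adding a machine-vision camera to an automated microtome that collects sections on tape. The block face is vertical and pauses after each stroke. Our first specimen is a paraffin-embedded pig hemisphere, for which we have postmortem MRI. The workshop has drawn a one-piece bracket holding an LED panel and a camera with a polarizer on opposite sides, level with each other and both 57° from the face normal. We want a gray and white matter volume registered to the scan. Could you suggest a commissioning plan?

The detail that matters is that your bracket locks the panel at the exact mirror position, at Brewster's angle for wax, arctan(n), where n is the refractive index. That excludes buried tissue, but gives faint anatomy dominated by knife marks, probably because reflection from the wax swamps light from the tissue. Ask for an adjustable panel mount.

1. Begin in the drawn geometry, with broad, uniform illumination and the block's long axis horizontal. Set the polarizer to pass the s-polarized reflection.
2. Trim until gray and white matter are both exposed. Leaving the camera and polarizer alone, raise the panel a few degrees and aim it down at the block.
3. Photograph that face at several offsets. Strong stripes over weak anatomy call for more offset, and visible buried tissue calls for less. Keep the best contrast with negligible show-through, even though some stripes survive. This choice matters most.
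4. Lock the mount and identify gray and white matter by anatomy. Their brightness order can flip when the panel moves, so recheck thresholds after any adjustment.
5. Use a telecentric lens, photograph a grid in the cutting plane, and fit an affine transform to undo foreshortening.
6. Collect the series, aligning frames only by translation along the microtome's travel.
7. Try both normalizing each column against its neighbors and masking the stripes' Fourier band while sparing the center. Add median filtering and keep the cleaner version.
8. Inspect orthogonal views for smearing in depth, which suggests show-through, and compare boundaries with stained sections.
9. Register the MRI to the stack nonlinearly in 3D with modality-independent neighborhood descriptors, then match sections in 2D. Expect poorer overlap for small structures.

The lighting evidence is qualitative and limited, with no universal offset, so test your rig on a spare block. Boundaries may remain softer than on MRI.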